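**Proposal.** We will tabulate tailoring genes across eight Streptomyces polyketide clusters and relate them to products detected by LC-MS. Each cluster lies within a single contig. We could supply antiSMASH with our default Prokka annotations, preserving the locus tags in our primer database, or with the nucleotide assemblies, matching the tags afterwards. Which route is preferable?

**Review.** The first route lets one program veto candidates before any comparison with relatives. A veto based on how things usually look falls hardest on real exceptions. Protein gels offer an analogy: someone who accepts an RNA-binding signal only at the expected size can miss a slower form that does the binding, although why that form differs is unknown.

The overlooked exception here would be an enzyme gene lying across an RNA prediction. Your clusters would seem less alike than they are, and the false gap might neatly "explain" an LC-MS difference.

Take the second route. Unless told otherwise, Prokka deletes coding sequences that overlap predicted RNAs, including doubtful antisense tRNAs, and antiSMASH does not restore them. Run all eight FASTA files with `--taxon bacteria --genefinding-tool prodigal --cb-knownclusters`. Build the table from protein similarity and gene order, then attach your tags by coordinates and strand. Flag genes called by only one method, and confirm each absence with tblastn.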